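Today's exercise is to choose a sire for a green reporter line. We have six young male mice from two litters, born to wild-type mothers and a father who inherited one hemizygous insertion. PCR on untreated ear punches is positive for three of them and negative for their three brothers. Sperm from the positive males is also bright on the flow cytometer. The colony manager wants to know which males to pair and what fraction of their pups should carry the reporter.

Before you trust a genotype, ask whose cells were in the tube. That question matters when littermates share a circulation before birth, as marmosets do. They exchange blood stem cells, so a non-carrier can be PCR-positive in blood and untreated skin. Limited evidence suggests that even his sperm can fluoresce without containing detectable transgene DNA. For such an animal, you would need PCR on sperm and on cultured fibroblasts depleted of blood cells.

Our animals, however, are mice. Mouse littermates do not normally share a fetal circulation, so the blood cells in an ear punch belong to the animal you punched. The ordinary result stands, and culturing fibroblasts would only cost time.

So we proceed as usual. First, check the PCR controls. The known carrier should be positive, the wild-type and water controls should lack the transgene band, and a host gene should amplify from every mouse.

Second, choose among the three positive males on health and fertility, and pair them with wild-type females.

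Third, predict transmission. With n inherited, unlinked, hemizygous insertions, the chance that a sperm receives none is 0.5^n. The fraction of pups receiving at least one is therefore 1 − 0.5^n. Here n is one, so expect half. These males inherited their insertion, which means we need not worry about the mosaicism of a founder. Keep that prediction even if nearly all their sperm glow, because developing spermatids share protein through cytoplasmic bridges.

Fourth, genotype the pups from ordinary ear punches and compare the count with the prediction, allowing for chance in small litters.

Finally, examine fluorescence in the tissue you intend to study, since an inherited reporter can be silent.

The manager can set up the cages today, using any healthy male of the three and expecting about half the pups to be carriers.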